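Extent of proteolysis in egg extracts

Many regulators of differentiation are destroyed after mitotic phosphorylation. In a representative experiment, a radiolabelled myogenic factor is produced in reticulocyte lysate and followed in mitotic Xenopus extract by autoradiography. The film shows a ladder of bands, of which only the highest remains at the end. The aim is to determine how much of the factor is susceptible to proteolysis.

Reticulocyte lysate contains active protein kinases, so a fresh translation product may already be phosphorylated. Where hyperphosphorylation protects, this early start lets extra molecules escape, and susceptibility is underestimated. One therefore prepares two portions, leaving one untreated and exposing the other to bead-coupled alkaline phosphatase for 30 minutes at 37°C. Both pass through desalting spin columns, which retain the beads, before incubation in identical extract. All bands are totalled relative to time zero. More complete destruction of the treated portion reveals the bias. Having been documented for only one factor, it must be checked for others.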